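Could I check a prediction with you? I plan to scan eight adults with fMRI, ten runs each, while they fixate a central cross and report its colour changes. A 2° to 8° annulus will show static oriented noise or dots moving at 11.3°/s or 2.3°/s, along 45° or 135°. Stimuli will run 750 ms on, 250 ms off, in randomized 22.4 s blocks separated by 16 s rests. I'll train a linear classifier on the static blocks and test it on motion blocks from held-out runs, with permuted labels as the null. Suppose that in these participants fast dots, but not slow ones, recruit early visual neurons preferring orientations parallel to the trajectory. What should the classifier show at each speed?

You should see above-chance decoding for fast dots, probably by a modest margin, and roughly chance for slow ones. The classifier learns the static 45° and 135° patterns, so fast motion recruiting those same neurons should be labelled as the orientation parallel to its path. Slow dots lack that shared signal.

Could people tracking the dots produce this instead? They would have to track despite a central colour task, with the dots at least 2° away, and the residual drift would have to mimic the patterns learned from static noise. That seems unlikely, especially as tracking would reduce retinal speed and weaken any streaks. I'd keep your prediction and compare the two speeds directly within participants.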